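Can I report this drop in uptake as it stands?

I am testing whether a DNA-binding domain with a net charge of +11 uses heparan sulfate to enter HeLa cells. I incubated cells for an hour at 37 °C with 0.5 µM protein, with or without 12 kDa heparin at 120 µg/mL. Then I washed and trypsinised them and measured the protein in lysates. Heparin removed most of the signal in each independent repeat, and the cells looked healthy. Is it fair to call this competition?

Best answer: Yes, the usual reading is right for your conditions.

Heparin experiments become hard to read when protein outnumbers the binding sites on long chains. The chains can then gather it into large aggregates, and uptake at 37 °C can rise severalfold, probably through endocytosis. Low doses can also inhibit, so in that range you need a dose series to learn the direction. A quick calculation shows whether you are anywhere near it.

First, divide the heparin dose in µg/mL by its mass in kDa. You have 120/12 = 10 µM chains, so the ratio of protein to chains, R, is 0.5/10 = 0.05.

Next, estimate n, the number of proteins one chain can hold. A 12 kDa chain carries about 55 negative charges, so n is roughly 55/11 = 5.

Finally, compare them. A competition control should start at R of n/3 or lower, which is about 1.7 here. You are more than thirtyfold below that, with roughly 50 µM of sites for 0.5 µM protein. The charge estimate is crude, but your margin easily covers its error.

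Your 120 µg/mL dose therefore settles the matter. Heparin is in large excess, and uptake fell as competition predicts. You have no reason to add light scattering, cold incubations or short fragments.

Go ahead with the ordinary analysis. Subtract the background from cells given no protein, normalise to cell number or total lysate protein, and express each heparin sample relative to its matched protein-only control. Report the mean and spread across independent repeats, along with both concentrations and the chain mass.

You can write that soluble heparin competes for uptake, consistent with entry through surface heparan sulfate. If you want to claim that the cells' own heparan sulfate is required, the standard follow-up is heparinase treatment or a deficient cell line.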